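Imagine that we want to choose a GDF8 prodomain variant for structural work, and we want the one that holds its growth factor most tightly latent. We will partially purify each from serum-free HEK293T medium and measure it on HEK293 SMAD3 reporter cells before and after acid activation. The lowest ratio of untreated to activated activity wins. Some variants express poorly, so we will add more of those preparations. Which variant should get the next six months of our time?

Look at the denominator. After acid, this kind of preparation drives these reporters even when the producer cells got only empty vector. Your denominator grows, your numerator doesn't, and the variant looks more tightly latent than it is. We can't assume how large the error is for poor expressers, but their extra volume could hand one an undeserved victory.

So purify an empty-vector mock in exactly the same way. Give it an hour at pH 2.5, neutralize it, and assay it at every volume you use, beside untreated mock and treated buffer. If buffer responds, repair the neutralization and start again. Then run activated variants and mock with and without 100 nM GASP1, confirming that this antagonist silences comparable pure GDF8. It leaves the background standing, so you can see whether each denominator is mostly specific.

Could that background reorder your candidates? If not, pick your winner. If so, compare them on reporters with and without the activating protease TLL2, which avoids the acid background. Keep the mock and GASP1 wells, treat the ratios as relative to protease-released activity, and choose from those.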